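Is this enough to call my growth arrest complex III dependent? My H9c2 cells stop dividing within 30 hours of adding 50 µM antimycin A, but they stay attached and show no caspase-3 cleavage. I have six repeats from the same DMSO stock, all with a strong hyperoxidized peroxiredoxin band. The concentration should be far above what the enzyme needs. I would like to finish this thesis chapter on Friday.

Six matching results can arise because one stock carries the same quirks into every dish. Antimycin is a microbial mixture, and another lot might give you that band with almost normal growth. Excess drug also leaves room for additional activities. How common this is remains unknown, so check yours. Borrow or buy two other lots, with a second supplier represented, and compare all three against DMSO in the same runs. Report cell counts and EdU per lot, and confirm that respiration stays inhibited. Make the claim only if all three arrest, ideally backed by myxothiazol.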